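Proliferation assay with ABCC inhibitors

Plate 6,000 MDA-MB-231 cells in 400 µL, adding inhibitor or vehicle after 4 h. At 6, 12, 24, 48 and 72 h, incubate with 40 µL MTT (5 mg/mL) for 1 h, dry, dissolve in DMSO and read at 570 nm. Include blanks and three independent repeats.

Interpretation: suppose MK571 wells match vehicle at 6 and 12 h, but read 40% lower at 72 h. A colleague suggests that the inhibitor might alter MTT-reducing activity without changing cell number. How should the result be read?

Suppose we reported slower growth and later found equal cell numbers. Where could we have gone wrong? It would be the step from formazan to cell number, since blanks and vehicle wells cannot tell us how much MTT each treated cell reduces.

We would need each cell to make 40% less formazan at 72 h, yet a normal amount at 6 and 12 h. Direct inhibition of reducing enzymes, or altered dye handling through transporter blockade, should appear within hours. Our early readings already test this, because the drug is present while cell numbers are still nearly equal. Provided those readings sit clearly above the blank, a large immediate effect is very unlikely.

That leaves a slow metabolic change, which the early readings cannot exclude. But to explain the whole gap, cells would have to lose 40% of their reducing activity while continuing to divide at full speed. Some metabolic contribution is possible, but that combination is unlikely. Compare ordinary growth inhibition: with a doubling time of roughly 30 h, we get about 2.4 doublings in 72 h. Stretching it to roughly 43 h gives us the 40% deficit, with only a small difference early on.

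We should therefore read the result as MK571 reducing the accumulation of viable cells, most likely by slowing proliferation, and report it as a 40% lower MTT signal. The 24 and 48 h readings should show a widening gap. A direct count would refine the size of the effect, and a death marker would separate slower division from cell loss.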